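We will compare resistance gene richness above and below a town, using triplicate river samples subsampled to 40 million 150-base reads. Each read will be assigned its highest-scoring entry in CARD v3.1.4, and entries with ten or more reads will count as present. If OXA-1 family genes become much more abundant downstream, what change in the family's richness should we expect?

This measure equates the number of labels detected with the number of things present. Where one thing has several labels, raising its abundance lifts more of them over the threshold, so it appears to diversify.

You may therefore see richness rise without any new allele. This release lists portions of OXA-4 separately as OXA-33 and OXA-140, and a downstream increase in that single gene could be misread as the town adding several.

Calculate richness only after resolving the entries. Align them across the family and merge those wholly contained in a longer allele, retaining alternatives where several fit. These two should be traced to OXA-4, without presuming that the gene is OXA-1. Assemble each sample, verify the complete gene, and remap reads to reveal minority variants. Count an additional allele only when sequence differences support it, and state which labels were merged.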